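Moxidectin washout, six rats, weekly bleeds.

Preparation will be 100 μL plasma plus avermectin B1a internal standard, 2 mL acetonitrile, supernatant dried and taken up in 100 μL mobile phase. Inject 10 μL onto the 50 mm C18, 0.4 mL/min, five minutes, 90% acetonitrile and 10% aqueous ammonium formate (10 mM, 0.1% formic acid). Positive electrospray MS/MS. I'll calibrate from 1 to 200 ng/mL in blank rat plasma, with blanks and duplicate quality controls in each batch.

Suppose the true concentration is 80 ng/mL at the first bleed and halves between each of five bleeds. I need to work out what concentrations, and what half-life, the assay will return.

Acetonitrile precipitates plasma protein and releases the lipophilic moxidectin into the supernatant. Taking 100 μL of plasma back to 100 μL gives no nominal dilution, and concentration is read from the ratio of analyte to internal standard against the plasma curve.

Phospholipids survive this preparation and could co-elute and alter ionisation. However, the calibrators are rat plasma treated identically, so they share the average effect, and it cancels along with extraction losses. Avermectin B1a corrects for preparation and injection differences, though it need not track suppression exactly. A rat whose plasma differs somewhat from the pool would have all its values scaled alike, leaving its slope unchanged. To distort the half-life appreciably, suppression would have to drift substantially in one direction over the weeks, and nothing here suggests that against a 16-fold fall.

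Expected results are about 80, 40, 20, 10 and 5 ng/mL on days 0, 7, 14, 21 and 28 from the first bleed, all within the calibrated range. The log-linear slope is −0.099 per day, giving a half-life of 7 days.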